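Dear student,

A test set for a strong responder can make a weaker one look incapable.

Bacillus that has lost its usual route for assimilating ammonium can evolve a substitute, yet standard agar may yield no such mutants. The recipe suits the efficient native pathway, and the substitute needs several times more ammonium.

Likewise, a mutation that rescues heat-sensitive worm embryos can seem useless when recreated in a clean strain, possibly because helper variants are missing. Half a degree below the screening temperature, its rescue can be plain. Both tests turn "less" into "none". Now consider your plan.

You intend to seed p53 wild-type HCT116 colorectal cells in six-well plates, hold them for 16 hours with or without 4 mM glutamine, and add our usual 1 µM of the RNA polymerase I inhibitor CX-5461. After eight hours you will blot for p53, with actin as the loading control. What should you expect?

Your dose, like the agar and the temperature, comes from a responsive case and may fall short in an altered one. Expect p53 to rise in fed cells and stay nearly flat in deprived ones, tempting you to declare their signalling broken.

Without glutamine, however, 1 µM can fail even to lower pre-rRNA, the polymerase's product, although the cells still make uL5 and uL18, the proteins that relay the stress to p53. Nobody knows why, but about 10 µM can restore both responses. Run vehicle, 1 and 10 µM in each medium, and measure pre-rRNA beside p53 against that medium's own vehicle. Look downstream only if pre-rRNA falls and p53 still doesn't rise.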